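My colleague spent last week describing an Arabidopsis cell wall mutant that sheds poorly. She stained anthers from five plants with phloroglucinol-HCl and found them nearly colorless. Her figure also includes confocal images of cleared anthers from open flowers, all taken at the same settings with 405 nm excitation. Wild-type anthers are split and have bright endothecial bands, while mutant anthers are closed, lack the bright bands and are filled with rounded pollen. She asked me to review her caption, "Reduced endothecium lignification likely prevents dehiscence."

The caption can stand. I would have objected if she had only the stain, because it depends mostly on coniferaldehyde residues and can fade while lignin remains. In such a plant, the anthers may open perfectly well and have little to shed because the pollen has collapsed.

Her confocal panel removes that concern. It shows closed anthers holding rounded pollen at an age when the controls have split, which is direct evidence of failed dehiscence. Autofluorescence has also disappeared along with the stain, which supports reduced lignin deposition. Together these observations fit the established role of endothecial thickening in opening the anther.

She should finish the figure in the normal way by adding scale bars, stating the stage and imaging settings, and giving the proportion of closed anthers for each plant. I would keep the word "likely," since the images show the wall defect and the closure together without proving that one produces the other. She needs no further experiment to support this sentence.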